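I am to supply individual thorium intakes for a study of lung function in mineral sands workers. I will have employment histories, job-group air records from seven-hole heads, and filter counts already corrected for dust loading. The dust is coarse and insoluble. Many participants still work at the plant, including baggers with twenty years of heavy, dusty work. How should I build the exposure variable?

Alpha particles stopped within the deposit would be most people's worry, but the loading correction covers that.

What bothers me is that the records describe jobs, while my question concerns people. Whenever a shared environmental value substitutes for personal uptake, individual differences vanish, and any collection bias passes to everyone. These heads probably missed coarse dust, and a standard breathing rate would shortchange the baggers. I could understate their intakes and so overstate any harm per becquerel.

The most exposed therefore need their air estimates checked by bioassay, which in this industry can imply intakes three to four times higher. That ratio depends on models and older conditions, so I won't multiply by it.

I'll calculate air estimates for everyone, verifying sampler efficiency, spread within groups and workload. For long-serving baggers whose predicted signals are detectable, I'll arrange repeated 24-hour urine ICP-MS, with unexposed controls, and lung counts where burdens should reach roughly 10–30 Bq. Dividing each net result by the ICRP Type S prediction for 1 Bq/day gives a career-average intake, which I'll compare with that person's air record over the same years.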